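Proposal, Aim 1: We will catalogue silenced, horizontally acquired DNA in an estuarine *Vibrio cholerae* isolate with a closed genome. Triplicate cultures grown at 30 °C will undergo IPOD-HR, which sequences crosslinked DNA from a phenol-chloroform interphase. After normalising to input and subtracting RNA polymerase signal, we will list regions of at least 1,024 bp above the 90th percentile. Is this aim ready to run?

Review: The aim treats what is harvested as a census of what was there. That fails whenever one class of target behaves differently during collection, because the survivors then dominate the description. Blood cells labelled overnight with a perfluorocarbon imaging emulsion, for instance, can look healthy while showing far too few monocytes, possibly because these stay on the flask, though loss of their identifying marker could also explain it.

The harvest here is the interphase, and only DNA abundant there can enter the catalogue. Poorly recovered islands would be reported as unsilenced.

This is a known difficulty in *V. cholerae*. Its AT-rich acquired regions, which overlap H-NS binding, often score persistently below zero, probably because the complexes settle elsewhere. The proposed list would look credible but lean toward GC-richer metabolic genes, and a looser cutoff would not repair it.

I request a second search on sign-reversed scores, with freshly calculated thresholds and the two classes reported separately. Each negative domain should have low polymerase occupancy, adequate uniquely mapped input coverage, and depletion that is visible before polymerase subtraction, since that step can make heavily transcribed genes look depleted.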